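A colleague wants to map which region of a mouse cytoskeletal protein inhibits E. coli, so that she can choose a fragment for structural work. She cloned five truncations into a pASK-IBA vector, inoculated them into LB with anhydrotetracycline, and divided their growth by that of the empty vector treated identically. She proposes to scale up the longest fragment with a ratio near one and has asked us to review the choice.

These ratios come from cultures induced at inoculation, when even empty vector can suppress growth, although plasmid-free cells tolerate the inducer. A depressed denominator can make an inhibitory fragment look safe. Before choosing, she should regrow everything in triplicate to OD600 0.5 and split into 0.2 µg/mL inducer or solvent. She should then calculate log2(two-hour OD / OD at splitting) and favor fragments that lose no more doublings upon induction than empty vector does. That density rests on little evidence, so she must confirm that induction leaves her empty vector unaffected.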